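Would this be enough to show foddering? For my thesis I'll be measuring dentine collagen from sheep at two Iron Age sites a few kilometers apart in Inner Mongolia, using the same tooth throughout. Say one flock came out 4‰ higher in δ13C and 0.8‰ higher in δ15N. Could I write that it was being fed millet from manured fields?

Not from those numbers alone. In your region, wild annual C4 herbs run about 2‰ higher in leaf δ15N, on average, than biennial and perennial C3 herbs. A flock eating more weeds could shift just as you describe.

Different labs have found different gaps, even reversed ones, so check yours. Collect the main forage species where they grow together, at several unmanured locations. Take C4 minus C3 δ15N, weighting each species by its likely nitrogen contribution, and call that D.

Then get each flock's C4 fraction, f, from δ13C. If the plants' nitrogen concentrations, N4 and N3, differ, use f × N4 / (f × N4 + (1 − f) × N3) instead. Assuming a shared baseline, subtract D × (f2 − f1) from your 0.8‰, with flock 2 the suspected one, and carry the errors through.

If D were 2‰ and the shares differed by 0.3, weeds would predict 0.6‰, leaving only 0.2‰. If your remainder's interval includes zero, write that wild forage is sufficient, without ruling out millet. If it's clearly positive, propose manuring alongside dung-rich pasture, baseline differences and physiology.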